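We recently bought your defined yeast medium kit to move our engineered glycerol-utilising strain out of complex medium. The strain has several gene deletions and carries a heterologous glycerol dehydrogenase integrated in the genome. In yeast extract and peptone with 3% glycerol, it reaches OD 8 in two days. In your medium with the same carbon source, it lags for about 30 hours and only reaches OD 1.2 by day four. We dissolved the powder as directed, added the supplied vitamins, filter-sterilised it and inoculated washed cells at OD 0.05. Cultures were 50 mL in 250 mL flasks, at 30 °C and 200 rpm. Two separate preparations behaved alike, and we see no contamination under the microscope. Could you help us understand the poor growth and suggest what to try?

The likeliest explanation is that your strain relies on nutrients in yeast extract and peptone to grow on glycerol. Many laboratory S. cerevisiae strains, including CEN.PK and S288C derivatives, grow poorly or not at all on glycerol without supplements. Try adding a complete amino acid and nucleobase mixture at 1 to 2 g/L. Please also check the genotype against the kit's composition, since an undersupplied auxotrophic requirement would cap the yield.

The next candidate is acidification. Ammonium-based media can fall below pH 3, whereas glycerol growth is often better with pH control. Measure the spent medium, and if it is acidic, add 50 to 100 mM MES or potassium phosphate at pH 6.

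The long lag probably also reflects the abrupt transfer of a small inoculum. Preculture in defined medium with 3% glycerol and 0.2% glucose, then inoculate growing cells at OD 0.2 to 0.3.

Finally, if your dehydrogenase is NAD-dependent, it produces cytosolic NADH that must be reoxidised by respiration, so try 25 mL in a baffled 250 mL flask at 250 rpm.

To separate these in one experiment, use the same preculture for duplicate flasks of unchanged medium, supplements alone, buffer alone, both together, and increased aeration. Include a 2% glucose control and follow OD and pH for four days. Poor growth on glucose too would point to a missing requirement or a problem with the medium, which a prototrophic wild type on glucose will distinguish.

If nothing helps, 0.1% yeast extract is a useful stopgap, although the medium is then undefined. Longer term, consider serial transfer on glycerol to select faster growers, or overexpressing dihydroxyacetone kinase, since the dehydrogenase's product is toxic if it accumulates. Should the wild type also fail on glucose, please send us the lot number so we can investigate.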